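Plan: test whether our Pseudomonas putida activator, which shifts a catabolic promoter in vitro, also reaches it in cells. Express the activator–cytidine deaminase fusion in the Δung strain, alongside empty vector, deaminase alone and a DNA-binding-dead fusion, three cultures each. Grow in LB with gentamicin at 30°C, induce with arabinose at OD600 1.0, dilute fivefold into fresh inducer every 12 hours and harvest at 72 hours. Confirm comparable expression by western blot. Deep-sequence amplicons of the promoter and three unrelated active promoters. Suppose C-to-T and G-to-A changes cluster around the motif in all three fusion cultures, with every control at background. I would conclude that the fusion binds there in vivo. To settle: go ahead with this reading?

The edits record where the deaminase has been, so I want to know whether anything besides binding could concentrate them at this motif. Deleting ung preserves the intended uracils, but it also preserves those from spontaneous deamination, which accumulate over 72 hours. The empty-vector cultures share that burden and remain at background. Heat-induced deamination during PCR would likewise appear in every group.

The deaminase has preferences of its own, including sequence context and, for many enzymes, single-stranded DNA exposed by transcription. An intrinsically vulnerable promoter should be edited by the free enzyme or the binding-dead fusion at comparable expression. A subtler possibility is that only the functional activator opens this promoter, exposing it to untethered enzyme. However, the three unrelated active promoters argue against transcription alone being sufficient, and the changes cluster around the motif in DNA that the protein already binds in vitro.

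Next I consider the medium. LB can cause catabolite repression in P. putida and may lack the activator's effector, while arabinose induction can be uneven. These would tend to hide binding, so they do not undermine a positive result. Gentamicin stress is shared by the controls and has no evident way to target one motif. Repeated dilution could enrich an early mutant, but five fivefold dilutions allow only roughly twelve generations, and a chance expansion is unlikely to produce the same cluster of deamination-type changes in three cultures. Editing might eventually weaken the motif, which would limit the signal.

Finally, induced expression could drive occupancy above that of the native protein. That would matter for a claim about normal occupancy or regulation, but the stated conclusion concerns only binding by the fusion.

I would go ahead with this reading as it stands. The risk that an artefact explains the pattern seems low, and I am confident that it supports binding in cells under these conditions.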